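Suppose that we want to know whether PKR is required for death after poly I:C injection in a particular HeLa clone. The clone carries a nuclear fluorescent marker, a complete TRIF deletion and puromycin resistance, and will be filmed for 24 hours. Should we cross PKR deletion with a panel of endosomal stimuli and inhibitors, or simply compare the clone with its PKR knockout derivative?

Studying one pathway at a time can conceal another that works only with help. An extract may stimulate pigment genes, for example, only when a little hormone accompanies it.

Ordinary HeLa cells present just this difficulty. PKR activation lowers the caspase-8 inhibitor cFLIP, converting a nearly harmless endosomal signal into a fatal one, even when the RNA is injected. For that to happen, however, the endosomal receptor must be able to transmit its signal. TLR3 does so through TRIF, which this clone lacks, so the larger design would probe a route already severed.

Take the simple comparison. Inject both lines with poly I:C or buffer, follow individual cells, and read protection in the derivative as evidence that this clone's death depends on PKR.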